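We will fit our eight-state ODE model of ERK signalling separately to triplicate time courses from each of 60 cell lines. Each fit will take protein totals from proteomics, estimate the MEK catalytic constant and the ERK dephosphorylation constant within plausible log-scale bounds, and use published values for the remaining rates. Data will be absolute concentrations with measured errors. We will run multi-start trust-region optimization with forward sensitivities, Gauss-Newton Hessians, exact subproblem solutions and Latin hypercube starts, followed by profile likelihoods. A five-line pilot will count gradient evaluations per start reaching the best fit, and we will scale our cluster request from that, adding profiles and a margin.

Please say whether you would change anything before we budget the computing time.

The computational problem is small, with eight states and only two free parameters per line. Forward sensitivities bring the system to 24 equations, and solving a two-dimensional trust-region subproblem exactly costs almost nothing. Adjoint gradients or approximate steps would offer no useful saving.

My first question was whether the two constants can be separated. Phosphorylation and dephosphorylation oppose each other, so data near steady state may constrain mainly their ratio. Here, though, the data are time courses in absolute units, protein totals are supplied, and no free scaling factors can absorb the amplitude. Both constants are probably identifiable if the sampling catches the transient, and the planned profiles will expose any lines where they are not.

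Fixing the other rates at published values carries some risk of misfit, and large residuals can weaken the Gauss-Newton approximation. The trust region protects against bad steps, however, so the likely cost is extra iterations, which a pilot on real data will capture. Measured errors will also make serious misfit visible. The estimates remain conditional on the fixed rates and proteomic totals, but that bears on their interpretation and hardly on the budget.

I also considered whether the pilot could understate the cost. Gradient evaluations per start reaching the best fit is a sensible measure, since it charges the effort spent on failed starts to the successful ones. Time per evaluation will vary with stiffness, and five lines may miss the most awkward of the 60. Still, I would expect each start to take seconds to minutes, so a few slow lines should fit within the margin. Each profile point requires reoptimizing just one parameter, and a bounded plane is easy to cover with Latin hypercube starts.

I would change nothing. Run the five-line pilot and scale the request from it as proposed.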